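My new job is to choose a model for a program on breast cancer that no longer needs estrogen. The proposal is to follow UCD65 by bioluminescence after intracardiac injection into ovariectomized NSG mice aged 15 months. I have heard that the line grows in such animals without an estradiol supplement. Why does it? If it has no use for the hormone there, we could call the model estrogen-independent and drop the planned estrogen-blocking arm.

The growth is much better established than its explanation. UCD65 metastasis is driven by estradiol in young mice, yet the cells grow in the brain and body of aged NSG mice without a supplement, and they progress similarly when the ovaries are gone. The line is FGFR1-amplified, and its growth in aged hosts depends partly on tumor FGFR1.

Beyond that, I have two possibilities, neither demonstrated. Old tissues might supply support that stands in for estrogen. Alternatively, estrogen made outside the ovaries might keep the cells going. Ovariectomy cannot distinguish these, and a role for FGFR1 fits either one.

That settles my choice, because the two possibilities could give different responses to an estrogen-blocking drug. Dropping the arm would mean assuming the very property that our program needs.

I will describe the model as growing without added estradiol and plan for widespread disease, with separate head and body measurements and a humane limit on systemic burden. The estrogen-blocking arm stays, alongside vehicle controls of the same age, and we will run that comparison before adopting the model.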